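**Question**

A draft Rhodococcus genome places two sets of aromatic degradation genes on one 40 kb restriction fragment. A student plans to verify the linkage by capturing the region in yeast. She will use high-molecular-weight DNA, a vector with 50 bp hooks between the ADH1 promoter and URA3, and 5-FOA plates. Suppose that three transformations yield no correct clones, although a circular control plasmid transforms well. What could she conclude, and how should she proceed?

**Model answer**

The test treats failure to recover something as evidence of its absence, while using a method whose recovery step is constrained by its selection step. If that constraint makes recovery rare, present and absent targets give the same blank result. Repetition cannot distinguish them, and nor can a control that bypasses the step.

Here the cassette accepts only about 130 bp, forcing the hooks to be short. Such hooks can miss Streptomyces clusters that are really there, probably because recombination is inefficient. The same may be true of Rhodococcus. The circular control demonstrates only DNA uptake and maintenance, so she could wrongly reject a correct assembly. She can conclude only that this vector did not capture the region.

She should rebuild it with arms of about 1 kb, which are compatible with counter-selection when placed outside the whole promoter-URA3 cassette. The arms must fall within the predicted fragment, in the predicted order and orientation. Cutting between promoter and URA3 ensures that end joining restores the gene and causes death on 5-FOA. Survivors should be tested by PCR at both ends and the middle, then restriction mapped. A correct clone would support the linkage, although another blank would still not disprove it.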